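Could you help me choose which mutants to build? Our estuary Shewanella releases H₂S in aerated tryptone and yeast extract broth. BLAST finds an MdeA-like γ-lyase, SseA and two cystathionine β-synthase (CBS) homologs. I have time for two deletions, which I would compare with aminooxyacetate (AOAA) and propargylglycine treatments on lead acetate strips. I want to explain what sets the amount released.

First, look up the reactions assigned to those CBS homologs and mark each as making or consuming sulfide. They are probably the cysteine synthases CysK and CysM, both consumers. AOAA attacks their pyridoxal phosphate cofactor, so expect it to increase H₂S while MdeA keeps working, even in your rich broth. Treating every hit as a source would miss this half of the balance.

If the annotations agree, delete mdeA and cysK, and complement both. Losing mdeA should lighten the strips, whereas losing cysK should darken them.

Run each strain untreated, with 50 μM AOAA, and with 7.5 mM propargylglycine. Use 2% lead acetate strips for roughly 20 hours, shortening the exposure if controls approach saturation. Confirm with methylene blue and divide by cell density.

A rise with both AOAA and cysK deletion, with complementation reversing the latter, indicates a sink. This pattern is known from S. oneidensis alone, without direct measurement of CysK inhibition, so pay attention to the treated cysK mutant. AOAA should have little further effect there if CysK is its target.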